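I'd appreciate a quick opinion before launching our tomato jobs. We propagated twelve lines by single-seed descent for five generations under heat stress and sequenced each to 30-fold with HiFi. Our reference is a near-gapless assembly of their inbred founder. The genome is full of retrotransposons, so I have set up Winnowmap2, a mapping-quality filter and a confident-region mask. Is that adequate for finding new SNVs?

Yes, launch them. That setup becomes unreliable when a plant has sequence its reference lacks, because the resulting reads can align convincingly to the wrong repeats. I would then favor minimap2 and investigate with simulated reads sorted by origin. Your reference is the founder itself, only five generations removed, so nearly every read has a true home. Keep your aligner and mask, call diploid genotypes with HaplotypeCaller, and drop SNVs with quality by depth under 2. Exclude calls shared by all twelve lines, since they probably reflect assembly errors.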